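To shut down respiration, cell biologists add an inhibitor of mitochondrial complex I. Borrow the dose from human cells, and mouse melanoma cells may keep respiring. One inhibitor needs a large increase and another very little, possibly because only the first binds a site that differs between species.

Colloid scientists clump coated beads by adding dissolved polymer. Scale the dose from long chains to short ones by simple theory, and nothing clumps, perhaps because small coils slip into the coating. Both calculations silently assume that the new case behaves like the old.

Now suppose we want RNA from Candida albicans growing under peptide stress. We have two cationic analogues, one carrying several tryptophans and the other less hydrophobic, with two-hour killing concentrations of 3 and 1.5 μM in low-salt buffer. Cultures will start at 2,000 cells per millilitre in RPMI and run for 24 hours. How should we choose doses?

We must carry numbers into new conditions, and any stock conversion remembers the materials it was made for. You might multiply by ten for salt. But our peptides, like those inhibitors, may shift unequally. Unlike the bead experiment, ours risks overshooting: the tryptophan-rich culture could give no usable RNA.

That direction comes from limited experience with these peptides. A tryptophan-rich analogue can stop growth at its buffer killing concentration, while its less hydrophobic relative needs some thirty times its own. Probably the first tolerates salt, and fewer cells and longer exposure cancel its remaining penalty. So titrate each in the actual culture conditions, and take a quarter to a half of the concentration suppressing metabolism by 90%. Be prepared for a sublethal dose below 3 μM for the tryptophan-rich peptide.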